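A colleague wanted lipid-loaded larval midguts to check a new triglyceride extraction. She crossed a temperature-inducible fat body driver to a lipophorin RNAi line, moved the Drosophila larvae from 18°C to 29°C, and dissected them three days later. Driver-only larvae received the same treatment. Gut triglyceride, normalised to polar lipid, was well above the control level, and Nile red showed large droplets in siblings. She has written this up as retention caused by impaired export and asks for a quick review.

Her reading is sound. A long induction is a concern when export is blocked with dominant-negative dynamin in enterocytes. In that case, droplets build up over 3 to 6 hours and are strongly reduced by 24, possibly because uptake also fails, so the guts should be taken at about 6 hours. She depleted lipophorin instead, which removes the carrier and causes sustained retention. Three days gives the RNAi time to work, and there is no brief peak to catch. She should keep her schedule and report the increase over controls as planned.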